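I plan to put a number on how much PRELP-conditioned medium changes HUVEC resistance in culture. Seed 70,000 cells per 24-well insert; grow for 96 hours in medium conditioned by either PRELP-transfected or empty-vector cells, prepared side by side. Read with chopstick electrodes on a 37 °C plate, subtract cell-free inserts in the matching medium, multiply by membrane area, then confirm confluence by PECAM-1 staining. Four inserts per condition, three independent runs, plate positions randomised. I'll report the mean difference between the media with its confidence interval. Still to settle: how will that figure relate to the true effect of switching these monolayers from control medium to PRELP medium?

The figure should be a fair estimate of the true effect of using PRELP medium in place of control medium over these 96 hours. There is no evident reason for it to run systematically high or low, although three runs may leave a wide interval.

One thought is that HUVECs might make some PRELP themselves, so the controls would not be PRELP-free. That would matter if the aim were to compare PRELP with its complete absence. Here, both conditions use the same cells, and whatever they produce is part of the baseline to which the medium is added. If their own PRELP nearly saturated the response, the measured difference would be small, but the true effect of changing the medium would be equally small. It therefore does not bias this estimate and calls for no extra control.

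The measurement itself is well matched. Side-by-side empty-vector medium accounts for transfection and general conditioning of the medium. Matching cell-free blanks remove the resistance of the membrane and fluid, the warm plate limits temperature drift, and randomisation keeps plate position from favouring either condition. Chopstick placement adds noise, which is noticeable against the low resistance of HUVEC monolayers, but should affect both conditions alike. PECAM-1 staining checks that the readings come from confluent layers.

For the analysis, subtract the blank and multiply by membrane area, typically 0.33 cm² for this format. Average the four inserts per condition within each run, then take PRELP minus control to get three paired differences. The 95% interval is their mean plus or minus 4.30 standard errors, using two degrees of freedom.

Report the result in Ω·cm² as the effect of PRELP-conditioned medium relative to empty-vector medium at 96 hours, with a positive value indicating a tighter barrier.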